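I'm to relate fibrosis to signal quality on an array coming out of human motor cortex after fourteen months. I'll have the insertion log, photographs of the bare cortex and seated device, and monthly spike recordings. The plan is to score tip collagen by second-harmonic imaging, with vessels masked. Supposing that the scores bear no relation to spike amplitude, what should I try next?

My score identifies a tissue by a single ingredient. Wherever something else contains that ingredient, the two get pooled under one name. In mouse skin, a gene-deletion tool supposedly confined to vessel lining also acts in nerve sheaths, so vessels can get credit for the sheaths' effects.

What else near my array contains collagen? Normal pia does. If it comes away with the device, tips that recorded from cortex could look buried in scar. I'd overestimate fibrosis and might decide that it's harmless. Stricter masking wouldn't help, since the membrane between vessels is collagenous too.

So I'd test for displaced pia, using the very vessels I meant to discard. That requires tiled stacks before any cleaning. I'll trace vessels in the tip-facing view, mirror them onto the pre-insertion photograph, and check that shifted overlays fit worse. Where they match, large spikes persisting into late sessions would favour displacement over failed penetration, while poor recordings would settle nothing. Then I'll rerun the correlation with pial tissue excluded.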